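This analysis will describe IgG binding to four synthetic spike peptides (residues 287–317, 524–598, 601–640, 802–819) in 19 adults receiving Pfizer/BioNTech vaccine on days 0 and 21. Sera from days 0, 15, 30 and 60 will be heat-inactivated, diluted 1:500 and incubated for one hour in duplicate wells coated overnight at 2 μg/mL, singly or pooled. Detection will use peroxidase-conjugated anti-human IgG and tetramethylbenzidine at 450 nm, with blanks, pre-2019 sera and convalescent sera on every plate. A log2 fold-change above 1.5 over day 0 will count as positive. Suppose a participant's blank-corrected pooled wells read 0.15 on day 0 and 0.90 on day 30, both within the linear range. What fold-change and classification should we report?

I start with what the colour measures: peroxidase activity, which tracks the IgG retained in the well. That could include IgG sticking to plastic or blocker, or older cross-reactive antibody, neither of which a reagent blank removes. But without a new response, I would expect day 30 to stay near this person's baseline of 0.15. Nonspecific binding would have to rise by about 0.48, over three times the entire baseline signal, to overturn the classification. That is unlikely in identically treated sera at 1:500.

I also wonder whether four peptides could misrepresent the response to folded spike. They miss conformational epitopes and nearly all of the receptor-binding domain, so someone with good neutralising antibodies could test negative. However, the stated aim is to describe binding to these peptides, and missing other antibodies doesn't undermine a rise seen here.

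Both readings are blank-corrected and in the linear range, so I can divide them: 0.90/0.15 = 6.0, and log2(6.0) is about 2.58. The cutoff of 1.5 corresponds to about 2.83-fold.

I would report a 6.0-fold increase in signal, a log2 fold-change of 2.58, and classify the participant as positive for IgG binding to the pooled peptides at day 30.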